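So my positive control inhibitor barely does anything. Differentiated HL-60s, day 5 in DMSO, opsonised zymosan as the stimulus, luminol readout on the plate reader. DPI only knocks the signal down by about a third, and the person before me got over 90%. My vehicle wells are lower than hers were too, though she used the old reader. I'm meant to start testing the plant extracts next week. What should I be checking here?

My best bet is that your cells are giving a weak burst, so much of your reading is background that DPI can't remove. Tired DPI is the next suspect. Raw counts don't compare between readers, so judge by your stimulated to unstimulated ratio.

Run one plate with cell-free, unstimulated, zymosan and PMA (100 nM) wells, testing each stimulus with vehicle, old DPI and fresh DPI. Read kinetically for an hour at 37 °C, then work through these:

1. Check the background. If DPI brings the signal down to the unstimulated level, it is working. Subtract that baseline before calculating inhibition, and use white plates, no emission filter and about one second per well.
2. If both stimuli are weak, suspect differentiation. Use low-passage cells in 1.25 to 1.3% DMSO, avoid overgrowth, and compare days 5, 6 and 7. Check viability and CD11b, and thaw a new vial if they stay poor. Start with about 100,000 washed cells per well in HBSS with calcium and magnesium, without phenol red.
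3. If PMA is strong but zymosan weak, redo the opsonisation. Use fresh or properly frozen serum that hasn't been heat-inactivated, incubate for 30 minutes at 37 °C, then wash.
4. If only fresh DPI works, replace the stock. Use 10 µM from DMSO aliquots, with a 15 to 30 minute preincubation and matched vehicle.

If the signal stays low despite good differentiation, add HRP at about 4 U/ml, since luminol needs peroxidase activity. Thaw those backup cells now, as recovery and differentiation will take more than a week.

I'd hold the extracts until you have a clear burst, ideally tenfold over baseline, and about 90% inhibition with DPI. When you start, include a viability test and a cell-free peroxide and HRP counterscreen, because plant extracts often scavenge oxidants, inhibit peroxidase or absorb the light without touching the oxidase.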